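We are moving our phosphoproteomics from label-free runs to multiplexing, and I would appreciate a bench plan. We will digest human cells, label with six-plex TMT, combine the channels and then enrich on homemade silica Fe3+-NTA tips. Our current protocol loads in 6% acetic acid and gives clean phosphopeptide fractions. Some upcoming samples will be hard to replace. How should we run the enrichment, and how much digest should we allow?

The natural first move is to reuse your protocol and accept it if the eluate is mostly phosphopeptides. However, once labeled with TMT, phosphopeptides tend to pass through Fe3+-NTA and TiO2 under familiar conditions, and even 6% acetic acid can be too harsh. Purity cannot reveal this, and neither can reporter ratios, since the channels are lost together. The essential changes are milder loading and a recovery measurement on labeled material.

1. Bring 250 µL of glacial acetic acid to 50 mL with water. Leave out acetonitrile, and check that this 0.5% solution is near pH 3.0.
2. Divide an expendable labeled, desalted pool in two. Dissolve one half in the new buffer and the other in your old one.
3. Equilibrate two charged tips with the matching buffers and load them. Save each flow-through.
4. Wash with 1% trifluoroacetic acid in 80% acetonitrile, followed by 0.5% acetic acid. Save the washes too.
5. Elute with 200 mM ammonium dihydrogen phosphate, desalt and analyze. Compare the number of phosphopeptides, the specificity and the precursor areas of peptides found in both halves.
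6. Dry and desalt each tip's saved liquids, then enrich them using the 0.5% buffer.
7. Calculate E/(E+F) for each peptide, where E is its area in the original eluate and F its area in the repeat. This overstates recovery by ignoring material that never binds. For an absolute value, divide the signal from TMT-labeled standards added before enrichment by that from an equal amount added afterward.
8. Set your input to the usual amount multiplied by unlabeled recovery and divided by labeled recovery.

The evidence covers setups like yours, but it does not fix a recovery percentage or show that 0.5% is the best concentration. Repeat the pilot if you adopt TMTpro or another resin, and do not apply this recipe to TiO2.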